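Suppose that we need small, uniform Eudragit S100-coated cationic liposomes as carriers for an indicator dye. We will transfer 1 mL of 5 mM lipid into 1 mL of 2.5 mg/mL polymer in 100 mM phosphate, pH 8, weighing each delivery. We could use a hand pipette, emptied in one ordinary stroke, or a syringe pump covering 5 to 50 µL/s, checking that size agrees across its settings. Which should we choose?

The familiar objection to hand delivery is an uncertain dose, but weighing reveals that with either tool. The more consequential difference is how long unmodified particles keep entering a liquid that gives them the opposite charge. Particles that change together go on repelling each other, whereas those that change in succession pass through a period of mutual attraction.

The pump stretches that period over 20 to 200 seconds. Liposomes that enter first become negative with S100, and probably attach to the positive ones behind them. Every pump setting can consequently return the same enlarged size, so the apparent reliability of the instrument would conceal the smaller product available outside its range. With S100, delivery at about 250 µL/s, or four seconds here, can lower both size and polydispersity, although the threshold and the optimum are unknown and the gain must be measured for our vesicles.

Start with the pipette, and do not take agreement among slow settings as evidence that speed is unimportant. Measure the uncoated liposomes, then prepare replicates with one quick stroke and with a four-second stroke, keeping one pump setting for comparison. Deliver into the excess polymer at 1000 rpm, and stir for 30 minutes on ice. Select the reproducible method with the lowest size and polydispersity, using zeta potential only to confirm adsorption. If electron microscopy still shows clusters, hold the delivery constant and vary the polymer. A deficit causes aggregation, yet an increase is not always an improvement, so include concentrations both below and above 2.5 mg/mL.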